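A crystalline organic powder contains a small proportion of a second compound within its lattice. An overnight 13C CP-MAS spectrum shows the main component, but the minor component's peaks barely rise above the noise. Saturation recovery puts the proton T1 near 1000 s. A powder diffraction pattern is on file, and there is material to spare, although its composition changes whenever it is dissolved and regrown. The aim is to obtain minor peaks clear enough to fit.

Each scan draws on proton magnetization recovered during the delay τ, while noise grows as the square root of the scan count. For total time t,

S/N ∝ [1 − exp(−τ/T1)]√(t/τ).

This peaks near τ = 1.3 T1, leaving S/N ∝ √(t/T1). Averaging four times longer merely doubles sensitivity, whereas reaching a T1 of 1 s multiplies it about thirtyfold.

Dry milling with a paramagnetic salt can achieve that while preserving the polymorph, probably because spin diffusion links interior protons to the dopant. No solvent is needed.

Reserve some powder, then add 1.6 mol% anhydrous CuCl2, weighing out sample mass × (134.45/M) × 0.016/0.984 for mean molar mass M. Ball-mill dry at 30 Hz for 30 minutes. Repeat the diffraction, and if peaks shift or new peaks or a halo appear, mill fresh material more gently. Remeasure T1 and recycle at 1.3 times that value.

These settings rest on one system, and metastable, solvated, easily amorphized or copper-reactive solids may not survive. Confirm fitted populations independently on untreated material.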